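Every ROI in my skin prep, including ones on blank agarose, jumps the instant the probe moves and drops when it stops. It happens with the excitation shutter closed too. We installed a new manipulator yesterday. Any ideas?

My best bet is stray light from the new manipulator, either an indicator LED that comes on during movement or an infrared position encoder. A signal on blank agarose with the shutter closed can't be excited fluorescence, and cameras and PMTs can pick up light you barely see. The other real possibility is electrical pickup from its motors or controller.

To tell them apart, cap the detector or block its port completely, leave it acquiring, and run the same movement. If the jump disappears, it's light. If it persists, it's electrical. Raw frames help too, since light usually gives a smooth glow or gradient, while interference tends to give bands or speckle.

For light, darken the room and watch the manipulator and controller during a move. A phone camera may reveal infrared, although many filter it out. Turn off indicators in the settings or cover them with black foil, leaving vents clear, and shroud the objective and chamber. If it's an encoder, shield the housing or add an infrared-blocking filter to the emission path.

For electrical pickup, route the motor cables away from the detector cables, power the controller from a separate outlet, and ground the manipulator body to the rig's common ground. Also unplug any new trigger cable to the acquisition system, as that can create a ground loop. If neither fix works, swap the old manipulator back in and ask the manufacturer.

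Confirm the fix by running your full stimulus protocol with the shutter closed, then with it open over blank agarose. Both traces should be flat. Flag anything recorded since the installation, because this artifact is locked to the stimulus and will look like a touch response. Subtracting a nearby blank ROI before calculating ΔF/F may rescue those recordings if the offset is uniform and nothing saturated.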